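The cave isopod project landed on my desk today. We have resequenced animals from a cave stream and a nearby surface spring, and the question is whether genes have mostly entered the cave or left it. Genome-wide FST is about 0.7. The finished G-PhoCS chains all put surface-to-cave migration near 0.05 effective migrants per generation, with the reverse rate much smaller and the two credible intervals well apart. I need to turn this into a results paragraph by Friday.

A hurried paragraph calling the direction unresolved would throw away an answer these data support. I am tempted to hedge because lopsided G-PhoCS estimates sometimes flip when the seed changes, so I should recall when that happens.

The trouble starts when Nm in either direction is above about 1. The likely cause is that the populations are then close to a single interbreeding pool, so several migration histories explain the sequences about equally well, and a chain may settle on any of them.

Our larger estimate is about one migrant every twenty generations. An FST of 0.7 tells me separately that cave and spring animals are far from freely mixing. The chains also tell the same story. Nothing here calls for withholding direction or setting up extra simulations to defend it.

I will write the usual paragraph, stating that gene flow under the fitted model is limited and runs predominantly from the surface into the cave. Each direction gets its posterior estimate and credible interval, and the individual chains go in the supplement.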